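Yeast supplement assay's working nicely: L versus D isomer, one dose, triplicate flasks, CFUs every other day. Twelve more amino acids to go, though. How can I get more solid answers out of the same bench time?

Since the assay works, I'd keep the culture conditions and save time on counting, then spend it on independent repeats.

- Replace spread plates with drops. Make tenfold dilutions in a 96-well plate with a multichannel, spot 10 µL in triplicate on well-dried agar, and count spots with roughly 5 to 30 small colonies. Check this once against your current method.
- Sample less often. Use your existing curves to choose a baseline and three days spanning the decline, then compare area under the survival curve.
- Spread your triplicates across runs. One flask per isomer in each of three runs, from separate colonies, tells you more about reproducibility than three flasks from one starter.
- Keep each L and D pair together. All twelve pairs, your established pair and two unsupplemented flasks make 28 per run. If that's too many, split them into two blocks with the references in both.

The unsupplemented flasks matter because some D-amino acids inhibit yeast, which can make the L form look protective. Conversely, D-serine can extend survival from about 10 mM, hiding part of the L benefit. Other D forms may differ, so compare both isomers with unsupplemented and pick hits on that basis. Record final OD and pH too, and flag any amino acid your strain requires.

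Save dose responses and full curves for the best three or four, running both isomers at 5 to 30 mM, since stereospecificity can change with dose. If you have a flow cytometer with a plate loader, propidium iodide staining is faster still, though it measures membrane integrity, so confirm hits by CFU.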